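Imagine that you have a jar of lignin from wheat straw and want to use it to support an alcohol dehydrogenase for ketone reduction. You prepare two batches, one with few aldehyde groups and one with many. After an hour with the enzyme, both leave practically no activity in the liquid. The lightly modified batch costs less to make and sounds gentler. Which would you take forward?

Notice that the support is lignin, a hydrophobic material that captures protein even without aldehydes. An empty supernatant therefore cannot settle the choice. Begin with the heavily modified batch, ideally near 1.5 mmol/g, because exposed backbone probably does more damage than extra linkages. Next, destroy the aldehydes on a sample with borohydride before adding enzyme. If it still binds, you have demonstrated background adsorption. Finally, measure activity per gram of both washed solids, equally loaded. The sparse batch may be many times worse, but the evidence is slim, so make that measurement yourself.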